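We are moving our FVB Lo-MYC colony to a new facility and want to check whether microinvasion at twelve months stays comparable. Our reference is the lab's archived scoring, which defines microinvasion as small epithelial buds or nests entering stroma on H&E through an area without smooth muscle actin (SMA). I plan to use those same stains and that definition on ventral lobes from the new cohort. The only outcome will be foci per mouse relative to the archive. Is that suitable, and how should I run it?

Yes, H&E and SMA are the right choice for this comparison.

Trouble arises in Lo-MYC tissue when a missing sheath is taken as sufficient evidence of carcinoma. Cribriform prostatic intraepithelial neoplasia (PIN) often loses nearly all its SMA while retaining some basal cells. Anyone wanting a count of unequivocal cancers among such glands needs stromal extension and a basal stain.

Your outcome, however, is microinvasion as the archive defines it, and that definition already demands entry into stroma. Adding a requirement for basal cell loss would exclude most microinvasive lesions from the new cohort alone. You could then mistake a change in scoring for an effect of the move.

I would run it this way.

1. Match the archive's age, lobe, fixation, section spacing and number of levels, since examining more tissue gives you more chances to find a focus.
2. Stain adjacent sections with H&E and for SMA, following the original antibody protocol. Check that the muscle around benign glands stains well.
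3. Code the slides. If the old ones are available, mix some in to see whether your reading matches the earlier scoring.
4. Locate SMA-free borders and examine each on H&E. Count a focus when a bud or nest enters stroma there. Don't insist on marked atypia, as these foci are less atypical than PIN.
5. Leave glands that merely have bridged lumens in the PIN category, as your definition requires.
6. Follow the archive's rule for foci appearing on several levels, total them per mouse, and estimate the difference between cohorts with a confidence interval.

In the report, label the outcome as microinvasion defined by morphology and SMA, and state that it pools transitional and frankly invasive lesions. With that description, go ahead with your two stains.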